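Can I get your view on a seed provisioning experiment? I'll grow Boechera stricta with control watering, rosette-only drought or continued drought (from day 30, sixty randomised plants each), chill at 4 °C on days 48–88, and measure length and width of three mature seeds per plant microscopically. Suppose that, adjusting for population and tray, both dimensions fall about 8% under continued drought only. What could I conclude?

My first question is whether two dimensions of three seeds can stand in for provisioning. Three seeds give a noisy value for one plant, but the comparison rests on up to sixty plants per treatment, so that noise largely averages out. An 8% fall in both dimensions means roughly 15% less projected area, and roughly 22% less volume if thickness shrinks in proportion. For mass to stay unchanged, droughted seeds would need to be about 18% thicker or denser. That seems unlikely, since drought during filling tends to make seeds thinner.

Would the conversion from outline to mass cancel between treatments? It might not do so exactly, because these seeds have a thin wing that adds outline but little weight, and moisture can affect size. However, mature seeds dry towards the surrounding humidity whatever their mothers received, and equal proportional falls in length and width fit a generally smaller seed more naturally than a change confined to the wing. I would treat this as uncertainty about the size of the mass loss, with its direction unlikely to change.

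I also wonder what else separates the groups. All share the chilling period, and randomisation and adjustment deal with population and tray. Continued drought is both later and longer than rosette-only drought, though, so I can't fully separate a sensitive reproductive stage from accumulated stress. That limits the explanation while leaving the treatment effect intact.

I would conclude that drought continued through reproduction produces smaller seeds, very probably with less provisioning per seed, while rosette drought followed by rewatering leaves no detectable change in seed dimensions. A mass reduction of 15–22% is a rough estimate, and weighing counted batches would let you report an actual figure. The result concerns investment per seed, so claims about total reproductive investment or offspring performance would need seed counts or seedling measurements.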